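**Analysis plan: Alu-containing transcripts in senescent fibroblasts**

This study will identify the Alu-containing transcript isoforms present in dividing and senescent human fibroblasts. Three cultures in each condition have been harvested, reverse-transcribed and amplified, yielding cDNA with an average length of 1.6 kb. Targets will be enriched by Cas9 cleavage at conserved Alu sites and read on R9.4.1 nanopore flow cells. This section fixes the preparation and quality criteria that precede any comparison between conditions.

**Rationale.** Each 2 µg input contains about 3.75 pmol of ends, calculated as 3 × mass in micrograms ÷ length in kilobases. Conventional dephosphorylation preserves their 3′ hydroxyls, which are thought to accept one adapter strand and leave the motor strand unligated. The resulting products persist through washing and can occupy a majority of available pores. End blocking is therefore mandatory for every library.

**Preparation.**

1. Input cDNA will be blocked in a 50 µL reaction containing transferase buffer, 20 U terminal transferase, 0.1 mM ddGTP and 0.25 mM CoCl₂ (37 °C, two hours), then heated (75 °C, 20 minutes) and purified on beads.
2. Heat-labile phosphatase will be applied (37 °C, 30 minutes) and inactivated (80 °C, five minutes).
3. Targets will be cleaved with 10 pmol of Cas9 ribonucleoprotein (37 °C, 15 minutes).
4. Thermolabile protease will be applied (56 °C, 10 minutes) and inactivated (70 °C, 15 minutes), subject to supplier specifications. Freeing the ends from Cas9 is expected to increase output approximately fourfold.
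5. Products will undergo dA-tailing, adapter ligation and 0.4× bead purification with Short Fragment Buffer washes.

**Primary quality criterion.** Adapter occupancy must be minimal during the initial 30 minutes. Sustained occupancy will prompt repeat blocking of a fresh aliquot. Predominantly empty pores will instead prompt investigation of cleavage, ligation and target abundance.

**Secondary criteria.** Throughput will be expressed as reads per available pore per minute. For each guide, we will verify that reads begin at the cleavage site and report the ratio between directions. Values around 1.5 are attainable, although guides differ, and a heavy PAM-side excess will suggest residual Cas9. Chimeras will be estimated from a foreign DNA spike containing a target site, as the proportion of its reads fused to fibroblast cDNA.

**Scope.** The procedure has had little independent validation, and its mechanism is inferred. The first library will be assessed before the others are prepared. Moving to newer chemistry or a small gene panel would require a new pilot.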